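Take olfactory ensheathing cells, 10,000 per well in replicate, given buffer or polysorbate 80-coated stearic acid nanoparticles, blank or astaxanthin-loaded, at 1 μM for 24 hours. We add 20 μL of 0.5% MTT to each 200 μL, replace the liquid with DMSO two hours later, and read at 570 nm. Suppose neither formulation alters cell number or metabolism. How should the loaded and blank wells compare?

The signal begins with about 100 μg of MTT per well, giving roughly 1.1 mM. Cells take it up and reduce a small part to insoluble formazan, which stays behind when you remove the medium and then dissolves in DMSO. With cell number and metabolism unchanged, a difference would have to come from extra colour, extra chemical reduction or unequal recovery.

Astaxanthin is both a pigment and an antioxidant, so it could contribute in the first two ways. However, taking 1 μM as the astaxanthin concentration, each well holds only 0.2 nmol, and much of that leaves with the medium. It absorbs mainly around 480 to 490 nm, with only a weak tail at 570 nm. Even complete carryover would add roughly 0.01 absorbance units or less, against a typical signal of a few tenths. Direct reduction of MTT is similarly limited: the cells make, as a rough estimate, 5 to 10 nmol of formazan, so even mole-for-mole reaction of all the astaxanthin would add only a few percent. It is a poor reductant in this setting, so the real contribution should be far smaller.

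The lipid and polysorbate could also alter how formazan is deposited or keep a little in suspension, to be lost at aspiration. But provided the blank is matched for particle amount, both sets of wells have the same carrier and should lose the same fraction. Such a small astaxanthin load is unlikely to change that, and most particles are removed before the read, leaving little to scatter light.

You should therefore expect the loaded and blank wells to read essentially the same, within ordinary well-to-well scatter, and both to be close to 100% of the buffer control.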